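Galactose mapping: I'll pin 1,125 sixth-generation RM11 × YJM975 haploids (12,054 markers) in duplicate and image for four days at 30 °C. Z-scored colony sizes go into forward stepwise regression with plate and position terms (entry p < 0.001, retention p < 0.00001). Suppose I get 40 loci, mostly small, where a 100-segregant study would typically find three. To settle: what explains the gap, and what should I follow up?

The signal begins as parental alleles, shuffled over six generations into haploids. Extra meioses separate linked variants whose effects might otherwise merge or cancel. Drift and selection can also leave unequal relatedness, letting one marker stand in for distant loci. Explaining dozens of hits that way would require strong family structure, which is unlikely in a large, well-mixed cross, particularly once the major loci are in the model.

Pinning then turns genotype into colony size. Inoculum, stored reserves and access to nutrients all contribute, and imaging records area while leaving thickness behind. Plate and position terms absorb much of the spatial variation, and Z-scoring changes only the scale. Heritable differences in general growth or spreading remain, so some loci may have little to do with galactose. That affects their interpretation, but a small study would share the same issue, so it does not explain the gap.

Finally, regression either assigns variation to markers or leaves it in the residual. At p < 0.00001, 12,054 markers give roughly 0.1 chance hits. Stepwise selection makes that figure approximate, but it would need to be wrong by a factor of hundreds to account for 37 extra loci. With one value per strain, that threshold requires a locus to explain roughly 18% of the remaining variance with 100 segregants, against 1.7% with 1,125. Fitting large loci shrinks the residual and exposes still smaller ones.

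The gap is therefore best explained by statistical power, with some help from finer recombination: the trait is polygenic, and 100 segregants reveal only its largest effects. Follow up the strongest, most narrowly mapped loci, using matched glucose plates to identify galactose-specific effects. Then test candidates by allele replacement in both parents, including a few small-effect loci, and expect those near the threshold to prove somewhat weaker than first estimated.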